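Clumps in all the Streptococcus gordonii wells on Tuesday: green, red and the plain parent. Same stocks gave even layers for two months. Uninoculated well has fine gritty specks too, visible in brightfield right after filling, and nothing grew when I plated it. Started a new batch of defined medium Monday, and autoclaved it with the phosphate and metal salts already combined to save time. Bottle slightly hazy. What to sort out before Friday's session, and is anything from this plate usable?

Your new medium has almost certainly precipitated. Autoclaving phosphate with magnesium, calcium, iron or manganese makes insoluble salts, which explains the hazy bottle and the immediate, sterile grit. Cells can gather on the particles, and clumping in the plain parent clears the labels.

Before Friday, I'd do the following:

1. Remake the medium today by your old method. Autoclave the phosphate base without the metals, cool it to room temperature, then add separately sterilised metal stocks one at a time with stirring. Make the iron fresh, and filter-sterilise it along with the vitamins and cysteine. Don't rescue Monday's batch by filtering, because you would remove some of the metals with the precipitate.
2. Check the pH, then inspect an uninoculated well in brightfield, both immediately and after a night under your usual incubation conditions. If specks appear, recheck stock concentrations and look for a pH above the recipe's value, which favours precipitation.
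3. Start fresh precultures from the freezer stocks in good medium, so that you carry over neither grit nor metal-starved cells.
4. By Wednesday night, set up the parent in the remade medium beside Monday's batch, plus any of the older batch you have left. An even layer in the remake and clumps in Monday's confirms the cause in time to inoculate on Thursday. If time is short, run this comparison on Friday's plate.
5. If cells still clump in clear medium, check the calcium concentration and any ingredient lots that changed on Monday. A borrowed bottle of proven medium is the best fallback for the session.

Tuesday's plate is no good for measuring structure, coverage, biomass or strain mixing, even in areas that look even, because both the attachment surface and the dissolved nutrients changed. It can still show that both labels are expressed and give you rough exposure settings. Keep a picture of the gritty blank as a reference for checking future batches. Your frozen stocks should be fine.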